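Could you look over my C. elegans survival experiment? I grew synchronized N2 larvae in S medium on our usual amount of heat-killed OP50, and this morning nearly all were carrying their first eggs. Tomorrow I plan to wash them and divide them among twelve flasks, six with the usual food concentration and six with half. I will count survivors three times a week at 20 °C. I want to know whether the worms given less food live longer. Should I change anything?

A hasty review would predict developmental arrest in your half-food flasks and cost you a week of unnecessary larval testing. That danger arises when larvae must grow on diluted heat-killed bacteria, where even halving the ration can send them into dauer. Your worms already carry eggs. They finished developing on full food, and adults cannot enter dauer, so go ahead as planned.

1. Pool and wash the adults, then assign them randomly to the twelve flasks at equal density.
2. Prepare both concentrations from one food batch, and replenish them on the same schedule.
3. Keep offspring out of the counts with your usual procedure, applied identically to both groups.
4. Call tomorrow day zero of treatment. Score coded flasks three times a week, recording deaths and censoring lost animals.
5. Plot Kaplan-Meier curves and compare the diets with an analysis that accounts for worms sharing a flask.

Half food may or may not extend life, but you can read a reproducible difference as an effect of the adult diet.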